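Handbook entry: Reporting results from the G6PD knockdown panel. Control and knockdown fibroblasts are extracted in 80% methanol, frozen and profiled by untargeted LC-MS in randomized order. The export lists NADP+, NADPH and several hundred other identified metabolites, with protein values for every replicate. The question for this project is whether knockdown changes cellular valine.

1. Identify the analyte behind the claim. An NADP pool claim would need fresh samples and a preserving, targeted assay, because unequal cofactor losses can reverse the apparent change. Valine is stable under this handling, so use the existing data.

2. Inspect its peak integration and quality controls as usual, since a poorly measured peak distorts any comparison.

3. Divide each valine signal by protein to allow for differences in cell material.

4. Report the fold change with its confidence interval and plot the replicates, so readers can judge its size and precision.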